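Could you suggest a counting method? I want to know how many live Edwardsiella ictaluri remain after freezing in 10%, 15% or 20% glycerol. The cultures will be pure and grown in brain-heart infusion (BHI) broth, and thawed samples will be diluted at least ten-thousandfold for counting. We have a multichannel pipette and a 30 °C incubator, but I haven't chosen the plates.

Glycerol carryover is the usual concern, but your dilution makes it negligible. I would think harder about choosing a medium for single cells on the strength of how a whole culture grows. Millions of cells can dispose of a harmful substance that one cannot, so a thriving broth says little about colony formation.

BHI agar would be the natural choice, yet E. ictaluri can grow on it in patches with no countable colonies. Peroxide in the agar is probably responsible. You could end up with unreadable spots, or blame the freezer for cells that were lost on the plate. Nobody has established how large that loss is.

Use BHI agar with 100 U/mL bovine liver catalase, which restores separate colonies. Divide 100,000 by your lot's activity in U/mg to get the milligrams per litre. Dissolve it fresh, filter-sterilize it, and add it when the autoclaved agar is at 45–50 °C. Spot tenfold dilutions from at least three cultures per condition, using these plates both before and after freezing, and read overnight and at 48 hours. If you ever switch to selective plates, test their recovery against this agar, because plain BHI is an unreliable standard.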